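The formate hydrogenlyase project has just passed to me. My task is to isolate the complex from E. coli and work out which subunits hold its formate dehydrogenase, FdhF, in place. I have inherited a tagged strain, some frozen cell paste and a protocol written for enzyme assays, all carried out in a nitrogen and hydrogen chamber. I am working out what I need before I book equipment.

If I simply followed that protocol, I could end up with beautifully active protein and wrongly decide that FdhF is hardly part of it. The hydrogenase survives well under hydrogen, but nearly all the FdhF comes off. Protecting the metal centres and keeping the assembly together are separate goals, and mine is the second.

So I need the open bench. The cells should still be grown fermentatively, but lysis, membrane extraction, affinity capture, gel filtration and the final crosslinking or freezing will all happen in air. I can keep 1 mM DTT in the buffer.

Even then, only some complexes will carry FdhF. The supporting evidence is thin, so I will try part of the paste first, follow the 80 kDa band through the earlier main peak and have it identified by mass spectrometry. I cannot assume that an anaerobic chamber without hydrogen would give me both binding and activity.

I should warn everyone that hydrogen uptake will drop around twentyfold and the [NiFe] site will probably be damaged. My write-up will state the air exposure, and any kinetics will need a separate anaerobic batch.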